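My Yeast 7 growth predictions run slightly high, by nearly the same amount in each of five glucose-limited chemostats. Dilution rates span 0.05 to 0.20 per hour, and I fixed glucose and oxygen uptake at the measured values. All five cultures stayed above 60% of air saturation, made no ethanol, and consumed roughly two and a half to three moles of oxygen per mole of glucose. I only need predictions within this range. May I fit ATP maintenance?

Yes, go ahead. Yeast 7's aspartate transport loop through r_1117 inflates growth at high glucose-to-oxygen uptake ratios, and an excess concentrated there would call for loop tracing first. Your cultures are all fully respiratory and limited by glucose alone, so a small, even offset is a reasonable target for ordinary calibration.

Scan the non-growth ATP maintenance flux, maximize growth for all five cultures at each value, and choose the value that minimizes squared differences from the dilution rates. Confirm that the slope is near one and the residuals scatter around zero.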